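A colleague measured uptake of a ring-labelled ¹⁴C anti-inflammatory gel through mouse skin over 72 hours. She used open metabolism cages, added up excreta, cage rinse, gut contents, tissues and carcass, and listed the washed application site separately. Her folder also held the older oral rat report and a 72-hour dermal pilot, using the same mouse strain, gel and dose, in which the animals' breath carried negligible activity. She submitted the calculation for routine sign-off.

The reviewer considered whether absorbed carbon could have escaped as CO₂. That is a real risk when open cages are justified only by rat results, oral mouse results or a nonvolatile, ring-labelled parent, since mice dosed on the skin may still exhale a substantial share. Here, however, the pilot matched the species, route, formulation and dose, and it ran for the full duration. That is the evidence needed to leave out air traps. He checked her sum against the applied activity, confirmed that overall recovery was acceptable, and approved the calculation unchanged.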